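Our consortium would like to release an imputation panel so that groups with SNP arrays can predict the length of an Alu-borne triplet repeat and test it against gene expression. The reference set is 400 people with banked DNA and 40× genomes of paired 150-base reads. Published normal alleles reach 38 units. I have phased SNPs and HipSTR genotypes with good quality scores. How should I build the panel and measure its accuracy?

Only a handful of short reads, sometimes none, span a longer normal allele inside an Alu. HipSTR may then report just the shorter allele, and most long-allele carriers can end up with calls that differ from amplicon results. Your panel would learn those errors, and cross-validation against the same calls would conceal them.

Keep the phased SNPs, but generate new repeat genotypes for every panel member, whatever their quality score. Perform long-range PCR with primers in unique DNA, photograph the gel, and sequence cleaned products to around 3,000 repeat-spanning nanopore reads per person. Process everything with a single basecalling model and one TRGT locus definition. Look through the reads when bands or haplotypes contradict a genotype. Even deep nanopore counts can carry an offset, so verify a subset by fragment analysis before using them as truth.

Then phase these lengths onto the SNPs and assess imputation in held-out people, separately by allele length. The evidence on caller disagreement rests on one locus, and your amplicons will show how far it applies to yours.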